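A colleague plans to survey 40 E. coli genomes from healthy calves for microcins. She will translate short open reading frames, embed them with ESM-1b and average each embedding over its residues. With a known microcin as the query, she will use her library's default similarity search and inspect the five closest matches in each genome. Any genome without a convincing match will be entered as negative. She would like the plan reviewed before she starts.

The most important change is to set the distance explicitly, because the default may be cosine. In this kind of search, cosine distance can leave a real microcin outside the top five no matter which other microcin is the query, so a carrier could be entered as negative. Manhattan or Euclidean distance finds the target about nine times in ten. Results differ between labs, so she should check that in her own pipeline. I would revise the plan as follows.

1. Extract open reading frames (ORFs) of 30–150 residues from all six frames, since gene callers can overlook microcins.
2. Embed the ORFs and several known microcins, as one query may miss what another finds. Average over residues.
3. Leave the vectors unnormalized. Scaling them to unit length would make Euclidean distance return the cosine ranking.
4. For each query q and ORF x, calculate Manhattan distance, Σ|qᵢ − xᵢ|, or Euclidean distance, √Σ(qᵢ − xᵢ)², and sort from smallest to largest.
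5. Plot the 50 smallest distances per query. Shortlist ORFs that come first or second for several queries and are separated from the rest by a gap.
6. Look for a double-glycine-type leader of 15–18 residues, hydrophobic residues at −4, −7 and −12 from the cleavage site, and an exporter nearby. Many hits will lack these features.

Before entering any negatives, she should put complete genomes with known microcins through the same code, exclude self-matches, and record the known genes' ranks under both distances and under cosine distance (1 − similarity). If cosine alone leaves them outside the top five, it should be dropped, while if it is equally reliable it can stay. If all three fail, she needs to examine the extraction and embeddings before interpreting any blank. Once her chosen distance retrieves the controls, she can enter calf genomes without a credible candidate as "not detected."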